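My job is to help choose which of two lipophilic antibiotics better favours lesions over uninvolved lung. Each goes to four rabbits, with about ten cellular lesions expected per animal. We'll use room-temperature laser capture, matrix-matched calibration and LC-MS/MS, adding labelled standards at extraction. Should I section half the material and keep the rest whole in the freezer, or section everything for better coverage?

Sectioning everything would send all my evidence down one route, with no control present for its first stages. Repeating a procedure narrows the scatter, but any consistent loss simply recurs. Only a route that bypasses those stages can expose it.

I have four combinations of drug and tissue, and each could have its own recovery. Laser capture can miss much more drug in lesions than in lung, sufficient to make the richer tissue look poorer. The explanation is probably breakdown or incomplete release, and compound spiked in at extraction would reveal neither. I can't tell beforehand which candidate would suffer more, so I might discard the better one merely because it is harder to recover from lesions.

I'll keep half whole, then, and use it for conventional homogenates. Every rabbit must supply both lung and lesions, with the lesions cleaned of adjoining lung. For each drug and tissue, I'll divide captured by homogenate concentration within animals and take the geometric mean. Dividing the captured values by those four factors gives me the numbers to compare. With only four rabbits per drug, the factors may be imprecise, so I'll carry their intervals into both lesion-to-lung ratios before naming a winner.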